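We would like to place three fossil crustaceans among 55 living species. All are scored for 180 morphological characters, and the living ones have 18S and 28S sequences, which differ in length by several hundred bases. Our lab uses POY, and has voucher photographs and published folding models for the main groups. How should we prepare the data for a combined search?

Start with what the program is allowed to decide. If it infers both the correspondences within one dataset and the answer from all datasets, the other evidence can bend those correspondences in its own favor.

Given whole unaligned genes, POY can rearrange nucleotides to fit morphology, even at equal costs. Your fossils could end up on a backbone that seems to have molecular backing but largely repeats the anatomy.

Use the folding models to establish homology beforehand, and optimize only what they leave uncertain. Align within groups, then across them, folding unclear stretches with RNAalifold and checking stems for compensatory substitutions. Load confident regions as prealigned, with equal costs and gaps as a fifth state.

Give each ambiguous region its own unaligned fragment, joining a variable stem tip to its terminal loop. Keep insertions in different helices separate, code a helix's presence as one character, and exclude nucleotides of novel helices without counterparts. Add morphology at weight one and search everything together. Before trusting a fossil's position, check the surrounding living branches against trees from the fixed sites and from all sequences alone.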